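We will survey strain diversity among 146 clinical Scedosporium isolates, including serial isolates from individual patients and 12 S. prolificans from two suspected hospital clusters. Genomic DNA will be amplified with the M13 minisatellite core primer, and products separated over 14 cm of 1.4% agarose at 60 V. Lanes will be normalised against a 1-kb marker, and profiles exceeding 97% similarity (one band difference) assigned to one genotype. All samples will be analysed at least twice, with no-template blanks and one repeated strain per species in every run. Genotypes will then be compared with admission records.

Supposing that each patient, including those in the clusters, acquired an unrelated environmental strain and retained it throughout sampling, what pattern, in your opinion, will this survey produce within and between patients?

Your result depends on whether differences between strains exceed the variation between runs. M13 priming samples many sites across the genome, and unrelated Scedosporium strains should generally differ by several bands, which 14 cm of gel can resolve. A false cluster would require unrelated strains to match to within one band. That is more conceivable in S. prolificans if local diversity is low, but an occasional matching pair is much likelier than a whole cluster merging. Any S. prolificans isolates from outside the clusters will show how often such matches occur.

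Variable amplification could instead split one strain, since your threshold is tight. However, it would have to alter at least two bands, and your duplicate analyses and repeated strains should reveal instability of that size. It may prompt a few reruns, but is unlikely to reshape the survey.

I would expect largely patient-specific genotypes. Serial isolates from one patient should be identical or within one band, while isolates from different patients should fall below 97% similarity, within broader groupings by species. The 12 cluster isolates should likewise separate by patient, with no genotype tracking shared wards or overlapping admissions, correctly arguing against transmission of a single strain.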